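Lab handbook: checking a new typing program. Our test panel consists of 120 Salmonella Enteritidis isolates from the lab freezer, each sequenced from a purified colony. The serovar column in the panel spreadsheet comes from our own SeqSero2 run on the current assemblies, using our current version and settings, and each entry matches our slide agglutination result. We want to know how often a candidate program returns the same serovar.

Most people would simply score against the spreadsheet, and here that is right.

1. Use the existing labels. Retyping matters when labels come from an outside database's run, which may differ systematically from ours. These are already local and confirmed with antisera, leaving no label conflict for antigen-gene trees or genome clustering to settle.
2. Run the candidate on all 120, so both methods cover identical isolates.
3. Report matching calls divided by isolates compared, listing mismatches for follow-up. Limit the conclusion to Enteritidis, because the panel contains nothing else.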